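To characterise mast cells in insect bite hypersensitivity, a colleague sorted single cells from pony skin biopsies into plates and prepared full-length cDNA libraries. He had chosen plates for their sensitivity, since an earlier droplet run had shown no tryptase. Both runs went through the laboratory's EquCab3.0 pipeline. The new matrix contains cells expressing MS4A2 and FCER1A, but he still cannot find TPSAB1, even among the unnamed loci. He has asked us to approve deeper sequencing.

The extra sequencing should wait. He changed the instrument but kept the annotation, and an annotation error follows the reference onto every platform. In EquCab3.0, tryptase seems to have been given the symbol RET. If his release has that error, more reads will simply accumulate in the RET row, where a search of unnamed loci will never find them.

He should define the mast cells with MS4A2, FCER1A, LTC4S, HPGDS and GATA2, sort their markers by fold change, and inspect any name that makes little biological sense, beginning with RET. The deciding step is to translate that gene from his own reference and compare it with human tryptases. He is looking for a close match of around 275 amino acids that retains the catalytic histidine, aspartate and serine. The real RET kinase is about four times as long.

If the protein fits and its expression coincides with MS4A2 and FCER1A, he can report "tryptase (annotated as RET)" from the existing libraries. This identification is indirect and leaves open whether the gene is TPSAB1 or TPSB2.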